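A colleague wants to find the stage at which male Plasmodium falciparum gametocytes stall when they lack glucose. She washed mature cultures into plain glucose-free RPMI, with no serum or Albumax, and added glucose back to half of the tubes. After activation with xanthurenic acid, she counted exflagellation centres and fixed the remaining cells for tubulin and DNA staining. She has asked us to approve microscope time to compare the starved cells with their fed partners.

The samples should be prepared again before imaging. Her fed cells must represent normal development, but without serum, exflagellation is erratic even in ample glucose. Cells in either group could have stalled for want of an unidentified serum component. Returning to 10% serum would supply about 500 µM glucose, enough to erase the arrest.

She should keep 0.1% human serum in every wash and in the activation medium. That contributes about 5 µM glucose against a half-maximal requirement near 100 µM, so she can expect full exflagellation with added glucose and none without.

Add 10 µL serum per 10 mL buffered, glucose-free RPMI, and give half 2 g/L glucose. Wash three times briefly at 37°C in the matching medium, activate at room temperature with 100 µM xanthurenic acid, and count at 20 minutes. Because this level rests on one strain, confirm in three cultures that fed cells match a control with glucose and 10% serum, and that starved cells form no centres. Then image those preparations. Rounding alone does not indicate success, since starved males also round up.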